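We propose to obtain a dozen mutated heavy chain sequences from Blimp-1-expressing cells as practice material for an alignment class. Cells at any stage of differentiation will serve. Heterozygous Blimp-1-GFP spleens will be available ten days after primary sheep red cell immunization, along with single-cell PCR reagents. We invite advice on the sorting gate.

Review. The customary gate defines its target by typical appearance, and such definitions can silently omit real variants. Cutting an immunoblot at the predicted size, for instance, can remove native claudin-23, which probably runs high because it stays assembled.

The omission will probably occur here too. GL7 apparently declines as Blimp-1 rises, so a GL7-high gate misses mutated bright cells, which a survey would need to separate from the mostly germline GL7-negative dim cells.

But this proposal estimates no proportions and accepts any stage. The retained cells are mutated, and missing others cannot make their sequences less useful. Sort GFP-positive cells from the standard B220-positive, IgD-low, CD95-positive, GL7-positive gate, and sequence until you have twelve good mutated examples.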